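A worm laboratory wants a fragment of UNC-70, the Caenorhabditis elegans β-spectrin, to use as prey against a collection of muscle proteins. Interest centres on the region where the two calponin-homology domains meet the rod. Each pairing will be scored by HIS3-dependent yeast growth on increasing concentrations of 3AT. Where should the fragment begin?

Most people would begin at the edge of CH1 or CH2. But consider what produces growth. Reporter output depends on bound prey, and for weak binding, roughly:

bound prey ∝ total prey × fraction with an accessible site.

If CH2's first helix keeps that fraction small, as inferred for mammalian β-spectrins, both conventional starts give little signal. Removing the helix should raise the fraction, and with it growth. It follows that one prey should run from just after this helix through the first repeat. Pair it with a helix-restored version to check whether the reasoning holds in worms.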